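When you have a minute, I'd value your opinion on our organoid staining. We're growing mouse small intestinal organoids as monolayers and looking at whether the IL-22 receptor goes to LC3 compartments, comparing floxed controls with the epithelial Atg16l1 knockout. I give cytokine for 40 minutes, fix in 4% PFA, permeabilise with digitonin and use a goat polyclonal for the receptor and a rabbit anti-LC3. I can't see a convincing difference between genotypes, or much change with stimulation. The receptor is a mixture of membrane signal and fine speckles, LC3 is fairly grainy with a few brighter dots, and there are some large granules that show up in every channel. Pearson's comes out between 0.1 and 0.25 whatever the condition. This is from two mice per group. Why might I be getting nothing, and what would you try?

I suspect background is swamping any real signal. LC3 dots should largely disappear in the knockout, so similar staining suggests nonspecific signal or incomplete deletion. I'd work through these in order:

1. Validate the stains. Treat both genotypes with 50 µM chloroquine for three hours, which should give bright LC3 puncta only in controls, and blot for ATG16L1 and LC3-II. If staining is poor, try cold methanol. Test the receptor antibody against goat IgG and, ideally, receptor-deficient cells. Use donkey secondaries and avoid goat serum.

2. Exclude the large granules, which are probably autofluorescent or sticky Paneth or goblet cell granules. Unstained and secondary-only samples will distinguish these problems.

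3. Confirm that IL-22 gets in. Its receptor is mainly basolateral, so tight monolayers may barely respond from above. Give 10 to 50 ng/ml beneath a Transwell and check phospho-STAT3 at 15 minutes.

4. Catch transient overlap, since brief encounters can leave both genotypes at background. Pretreat with 75 to 100 nM bafilomycin A1 for one to two hours, keep it present, and sample at 10, 20, 40 and 90 minutes. Your receptor's IL-10RB subunit barely overlaps with LC3 after IL-10 unless you do this. The same may not hold for IL-22 in organoids, so include cytokine-only and drug-only wells. Two hours with E-64d and pepstatin (10 µg/ml each) is an alternative that spares V-ATPase-dependent LC3 lipidation.

5. Score the fraction of internal receptor spots that are LC3-positive, since Pearson's misses small subpopulations.

Optimise on one line per genotype, then expand to at least four mice each. If the receptor antibody fails, use a tagged receptor. If all the controls work and overlap stays at chance even with inhibitors, the negative result may be real.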